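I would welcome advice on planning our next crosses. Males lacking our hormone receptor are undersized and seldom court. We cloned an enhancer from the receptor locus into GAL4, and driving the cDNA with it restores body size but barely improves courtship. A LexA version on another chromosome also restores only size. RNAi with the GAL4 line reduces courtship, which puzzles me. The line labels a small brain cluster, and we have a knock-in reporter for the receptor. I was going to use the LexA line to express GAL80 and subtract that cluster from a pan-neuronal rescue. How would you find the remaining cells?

A rescued male's courtship reflects both the receptor you supply and anything the driver construct does on its own. An enhancer fragment from the studied gene can disrupt one behavior while sparing morphology. That would weaken your rescue and exaggerate your knockdown. Since both drivers contain the fragment, their agreement does not establish that any cells are missing. The first and fifth steps below matter most.

1. Put each driver, without an effector, into males with normal receptor function, at the rescue copy number. Score size and courtship separately against background-matched males lacking the driver.

2. Compare the two constructs. If both reduce courtship alone, suspect the fragment. Test another enhancer in the same vector and site to help exclude vector effects.

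3. Compare your rescued mutants with these driver-only males as well as wild type. If driver-only males court poorly, weak rescue cannot locate the receptor's action.

4. Obtain a preferably sparse driver from an unrelated locus that covers your cluster. Verify the overlap with your knock-in reporter, and confirm that this driver is harmless alone.

5. Repeat rescue and RNAi with the same effectors, keeping both original drivers out of the genotype. Full rescue, together with knockdown that reproduces the defect, supports action in the new driver's cells. Check which of them express the receptor before crediting your cluster.

6. Review every intersection and subtraction design. Your GAL80 experiment contains the LexA construct and would inherit any interference. If the fragment interferes, reserve it for anatomy and unaffected traits.

If both drivers prove normal alone, missing cells become a better explanation, along with timing, dose, isoform and background.

The evidence for this artifact is narrow, and its frequency is unknown. The extra enhancer might soak up scarce transcription factors, but that is untested. Do not assume that it merely lowers native receptor expression, since the defect can persist when a transgene supplies the receptor.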